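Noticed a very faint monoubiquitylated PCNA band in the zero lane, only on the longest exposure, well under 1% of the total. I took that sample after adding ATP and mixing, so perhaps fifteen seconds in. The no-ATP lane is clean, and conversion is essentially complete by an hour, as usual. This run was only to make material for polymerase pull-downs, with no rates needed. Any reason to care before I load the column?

No, load the column. Fifteen seconds with ATP is enough to make a trace of product in a reaction that finishes within an hour, and the clean no-ATP lane shows that the band wasn't in your starting material. It has no bearing on the pull-downs.

If you ever want a true zero for a figure, take that sample into SDS buffer before adding the ATP.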